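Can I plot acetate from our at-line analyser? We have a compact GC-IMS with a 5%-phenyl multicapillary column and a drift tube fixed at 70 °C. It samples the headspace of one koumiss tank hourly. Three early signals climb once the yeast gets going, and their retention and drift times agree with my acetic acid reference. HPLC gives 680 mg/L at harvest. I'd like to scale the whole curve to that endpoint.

Hold off on scaling, because you could be plotting ethyl acetate and diacetyl. On this stationary phase, that pair can occupy the acid's three positions, while the acid itself may give no signal at around 700 mg/L. Growth over time won't distinguish them, since all three can accumulate during fermentation. Some instruments resolve them and others don't, so test yours.

Record individual standards of all three, plus ethanol, whose long tail also interferes. Next, split a harvest sample, spike one half with enough acetic acid to double its content, and match the pH of the halves. Compare each signal.

If the signals don't grow, the acid is an unlikely source. Provisionally relabel those that match your aroma standards, confirm by GC-MS if available, and build the acetate curve from HPLC of timed samples.

If they grow, you still need to remove any overlap before quantifying. Heating the drift tube to about 120 °C can separate diacetyl, but yours is fixed, so use a polar column. Verify it with standards and late, ethanol-rich koumiss.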